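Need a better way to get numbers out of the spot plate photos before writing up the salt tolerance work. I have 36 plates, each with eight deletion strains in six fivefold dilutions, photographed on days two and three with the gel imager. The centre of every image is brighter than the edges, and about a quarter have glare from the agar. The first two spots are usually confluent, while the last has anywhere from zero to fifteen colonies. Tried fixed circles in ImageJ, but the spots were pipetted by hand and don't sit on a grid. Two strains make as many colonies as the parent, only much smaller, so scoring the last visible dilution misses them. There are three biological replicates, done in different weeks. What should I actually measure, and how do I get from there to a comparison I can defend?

Measure background-subtracted integrated intensity per spot at one nonconfluent dilution, probably the third or fourth. This captures both colony number and size. Use the same dilution and day throughout, choosing day two unless salt growth is too faint.

In Fiji, use unsaturated originals and divide by a blurred image of a blank plate taken with the same settings. Make one circle large enough for any spot, centre it on each by hand, and save the positions in the ROI Manager. With 288 spots, that's manageable. Subtract the neighbouring agar's mean intensity times the circle area. Exclude spots touched by glare using a fixed rule, ideally blind to strain.

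For each strain, calculate log2(salt/no salt), then subtract the parent's value from the same plates or, failing that, the same week. Average technical repeats so that n is three. Analyse the log2(salt/no salt) values by ANOVA with strain and week as factors, followed by Dunnett's test against the parent. Plot all three replicates with confidence intervals, and check that an adjacent dilution agrees.

For the two small-colony strains, also report median area of isolated colonies on day three, with and without salt, since they may just be slow growers. The last spot's counts are too noisy for comparing survival. If a key result is borderline, confirm it with liquid growth rates.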